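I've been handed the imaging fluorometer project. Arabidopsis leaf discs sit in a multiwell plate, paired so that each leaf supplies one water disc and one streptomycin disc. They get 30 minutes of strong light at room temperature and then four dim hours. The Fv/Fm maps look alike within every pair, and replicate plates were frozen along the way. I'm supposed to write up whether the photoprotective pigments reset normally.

Writing "normal reset" from these images could miss retained zeaxanthin. Streptomycin can slow epoxidation while Fv/Fm matches controls, even though the epoxidase is nuclear-encoded. Blocked photosystem II repair might be responsible, but that's only a hypothesis.

So I need HPLC on the frozen discs. From zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V), I'll calculate 100 × (Z + 0.5A)/(V + A + Z) and compare within pairs. Similar peaks followed by a lagging decline would suggest slower epoxidation. I'll want enough pairs to see about ten percentage points.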